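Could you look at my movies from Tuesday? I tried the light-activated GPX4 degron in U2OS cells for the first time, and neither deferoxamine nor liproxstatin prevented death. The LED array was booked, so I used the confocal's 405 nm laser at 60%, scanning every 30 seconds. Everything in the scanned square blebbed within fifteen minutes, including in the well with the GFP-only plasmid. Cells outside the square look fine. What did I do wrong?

I can't see the movies here, but your description points strongly to phototoxicity from the 405 nm laser. The GFP-only cells died, damage stopped at the edge of the scan, and neither inhibitor helped. Tuesday's run therefore doesn't tell you whether the degron works.

The easiest fix is to book the LED array and use settings that have worked for this construct. If you need the confocal, check the activation wavelength. LOV and CRY2 switches respond well to 445 to 488 nm, which is gentler on cells. Start with 488 nm at around 1%, one fast scan every 30 to 60 seconds, low zoom and no averaging. Measure power at the objective if you can, since percentages vary between instruments.

Try 0.2, 0.5, 1, 2 and 5% on separate fields in both degron and GFP-only wells. Choose the lowest dose that kills degron cells while GFP-only cells stay healthy for the whole movie, allowing several hours. Then check for rescue with 1 µM liproxstatin-1 added an hour beforehand. If no dose separates them, wait for the array and confirm GPX4 loss by blot.

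Use a low-riboflavin imaging medium to limit light damage, and follow death with far-red DRAQ7 so that monitoring adds no blue light.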